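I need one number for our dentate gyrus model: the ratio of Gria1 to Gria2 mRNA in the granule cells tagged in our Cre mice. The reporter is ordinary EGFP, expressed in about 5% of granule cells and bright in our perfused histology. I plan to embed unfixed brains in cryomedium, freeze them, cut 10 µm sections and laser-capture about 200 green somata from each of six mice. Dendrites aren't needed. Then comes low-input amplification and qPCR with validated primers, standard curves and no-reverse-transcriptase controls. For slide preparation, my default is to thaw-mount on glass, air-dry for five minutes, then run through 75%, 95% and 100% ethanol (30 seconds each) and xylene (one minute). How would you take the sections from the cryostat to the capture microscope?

The measurement itself looks reasonable. Two hundred somata per mouse should supply enough of these abundant transcripts, standard curves address primer efficiency, and the no-reverse-transcriptase controls cover genomic DNA. Rapid ethanol and xylene dehydration also protects RNA well. However, everything depends on recognizing the tagged cells at the capture microscope.

The evidence that they are bright comes from perfused tissue, where fixation has crosslinked EGFP in place. Ordinary EGFP is a small, soluble protein, and the proposed brains are unfixed. Freezing damages membranes, and a 10 µm section cuts open most granule cell somata, which are themselves about 10 µm across. EGFP can therefore be expected to spread or leach as soon as the section thaws onto the glass. With 95% of the tightly packed neighbors untagged, even a surviving green haze would not identify the right cells.

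Could gentler slide handling rescue this? Dehydration tends to quench EGFP, so omitting ethanol and xylene would help brightness, but it would not prevent diffusion during thaw-mounting. Fixing on the slide also comes after that step. The dependable remedy is to immobilize the protein before freezing. That costs some RNA yield and length, but a ratio of two abundant transcripts should tolerate this with suitable extraction and short amplicons.

I would therefore change the preparation before the cryostat. Perfuse briefly with RNase-free paraformaldehyde, keep post-fixation short, cryoprotect in RNase-free sucrose, and freeze. Cut 10 µm sections onto slides suited to the instrument, rinse off the cryomedium briefly in cold RNase-free buffer, air-dry in the dark, and capture promptly without the ethanol and xylene series. Extract with a proteinase K and crosslink-reversal protocol.

Before committing the six mice, take one brain through this whole route to confirm that individual green somata remain visible when dry and can be captured cleanly. Use that same material to confirm that both assays, with short amplicons of similar length, give the same ratio with and without amplification, pooling extra captured tissue as needed.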